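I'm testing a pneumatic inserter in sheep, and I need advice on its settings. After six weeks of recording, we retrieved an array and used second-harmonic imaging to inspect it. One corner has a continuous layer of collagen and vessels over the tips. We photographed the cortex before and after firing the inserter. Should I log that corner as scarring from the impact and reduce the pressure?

Logging it as scar could blame the inserter for normal pia that came away during retrieval. Both tissues produce second-harmonic signal. If the corner never penetrated, lowering the pressure could even make matters worse.

Identify the layer through its vessels. Locate the grid on the earlier photograph using the later one. Outline the vessels from the tip side, mirror the outline, and superimpose it. The same branching routes in both images point to original pia. Support for this technique is still slim, so test whether moving or rotating the outline spoils the agreement.

If they match, open that corner's recordings. Large spikes indicate that the tips probably entered cortex and acquired their covering on the way out. Check week six as well, because meningeal growth can push an array upward. Weak recordings leave penetration unresolved.

Keep pia out of your injury score, and look separately for cellular scar along the base and shanks. Without a convincing identification, log adherent tissue of undetermined origin, and do not change pressure on this image alone.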